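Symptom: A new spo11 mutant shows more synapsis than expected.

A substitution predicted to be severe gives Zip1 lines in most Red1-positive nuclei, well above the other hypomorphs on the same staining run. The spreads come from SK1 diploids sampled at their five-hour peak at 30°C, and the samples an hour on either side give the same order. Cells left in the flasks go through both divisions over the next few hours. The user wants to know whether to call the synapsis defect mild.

Interpretation: Abundant synapsis can disguise a severe allele when cells have been held for a long time in prophase, typically by ndt80Δ, because some hypomorphs catch up during the delay and others do not. These cultures went straight on to divide, so that explanation does not apply.

Action: Accept the counts and describe the synapsis defect as mild at 30°C. Report the proportion of Red1-positive nuclei containing synaptonemal complex as usual, with the sampling time. A result that contradicts the prediction is no reason to rebuild the strain or alter the harvest.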